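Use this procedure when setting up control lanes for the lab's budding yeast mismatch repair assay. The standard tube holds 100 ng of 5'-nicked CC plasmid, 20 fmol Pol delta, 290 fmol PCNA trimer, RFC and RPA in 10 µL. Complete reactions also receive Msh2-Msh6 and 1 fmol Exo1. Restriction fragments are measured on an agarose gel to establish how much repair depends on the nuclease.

1. Start with 380 fmol Msh2-Msh6, about 1.3 per PCNA trimer, and titrate. This excess nearly stops Pol delta strand displacement through PCNA interaction, even without mispair recognition.
2. Run the core mixture alone, with Msh2-Msh6, with Exo1, and with both. Expect core product to disappear with Msh2-Msh6 and mature product to appear with both.
3. Inspect mobility, because displacement leaves one fragment slowed by a flap.
4. Measure Exo1's contribution against Msh2-Msh6 alone, because subtracting the core lane undercounts repair.
5. Verify the blank lane by lowering Msh2-Msh6, which should restore product.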